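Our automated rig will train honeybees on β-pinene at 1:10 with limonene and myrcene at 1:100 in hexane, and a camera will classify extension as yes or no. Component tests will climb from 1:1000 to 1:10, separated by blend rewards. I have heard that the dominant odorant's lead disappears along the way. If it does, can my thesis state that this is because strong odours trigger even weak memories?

No, that is only a candidate. The dominant odorant alone matches the blend at 1:1000, and all three match it in the later, stronger rounds.

Each camera score reflects both the present stimulus and the bee's experience. Each step up your series raises concentration and adds blend rewards. Identical scores could therefore arise from strong odours activating weak memories or from bees gradually learning the minor odorants.

An early, weak test limits both influences. Judge learning from your 1:1000 round, and offer both accounts of the later tie.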